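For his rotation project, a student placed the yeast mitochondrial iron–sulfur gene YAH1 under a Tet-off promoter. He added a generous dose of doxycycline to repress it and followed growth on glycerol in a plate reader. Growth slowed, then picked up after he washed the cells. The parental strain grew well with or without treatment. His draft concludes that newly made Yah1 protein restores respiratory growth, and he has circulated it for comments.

Growth on glycerol requires mitochondrial translation, a process doxycycline can inhibit. Parental yeast may have capacity to spare while Yah1-depleted cells have none. Washing both reopens the promoter and removes that possible burden, so neither the parental curve nor a strain × wash interaction identifies the cause of recovery.

He should supply Yah1 through a separate switch. A second YAH1 copy under an estradiol-responsive system would escape repression, with no recoding needed because no hairpin is involved. He should tune it to about the native protein level, let the growth defect develop with that copy off, and then add estradiol to both this strain and an empty-vector strain without altering doxycycline. Washed, unrepressed and drug-treated parental cultures belong on the same plate, as do healthy cells expressing the extra copy. Early and late immunoblots will show whether protein precedes growth.

Recovery in the drug's presence would support his conclusion. Recovery only after washing would suggest drug relief, once faulty expression and cell death are ruled out. Findings on such sensitivity differ among labs and may not extend to his yeast, so he should also try his dose on a partial-loss yah1 mutant.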